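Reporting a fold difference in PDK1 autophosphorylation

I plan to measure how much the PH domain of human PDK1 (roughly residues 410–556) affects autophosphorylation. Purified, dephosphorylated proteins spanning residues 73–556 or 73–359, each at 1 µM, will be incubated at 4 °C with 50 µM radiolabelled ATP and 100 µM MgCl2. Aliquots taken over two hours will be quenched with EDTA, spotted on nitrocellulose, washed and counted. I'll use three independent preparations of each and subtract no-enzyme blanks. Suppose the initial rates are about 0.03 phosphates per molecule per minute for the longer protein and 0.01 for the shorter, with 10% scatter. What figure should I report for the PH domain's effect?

Let's start with what the filter counts: all protein-bound radiophosphate, wherever it sits. Both constructs contain the activation-loop site, Ser241, but the longer one offers extra serines and threonines, which could raise the counts without speeding Ser241 phosphorylation. They would have to carry two thirds of its initial signal to explain the whole gap. That seems unlikely with the preferred site vacant, and site mapping would settle it.

Now let's draw the constructs. One ends at 359, and the PH domain starts near 410, so we have also removed about fifty residues of linker. Could that matter threefold? Ser241 phosphorylation occurs in trans, so two PDK1 molecules must meet productively. PDK1 also has a pocket that docks, and is stimulated by, hydrophobic motifs, and in related AGC kinases the segment just after the catalytic domain is a major regulator. We therefore can't treat the linker as inert string. A threefold change takes only about 0.6 kcal/mol, which one weak contact could supply.

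What would we see if the PH domain did nothing? A linker that helped docking or catalysis could give exactly 0.03 against 0.01. We would get the same numbers if, for illustration, the linker stimulated sixfold and the PH domain inhibited twofold. So even the direction of the PH domain's effect is undetermined, however tight the scatter.

We can't report any figure for the PH domain from this pair. We can report that 73–556 incorporates phosphate about three times as fast as 73–359 under these conditions (roughly 3.0 ± 0.4, propagating the scatter), which is the net effect of residues 360–556. To isolate the PH domain, we should make a construct spanning about 73–409, check that it is folded and unaggregated, and assay it alongside. The rate of 73–556 divided by that of 73–409 is the figure we want, while 73–409 against 73–359 gives the linker's contribution.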